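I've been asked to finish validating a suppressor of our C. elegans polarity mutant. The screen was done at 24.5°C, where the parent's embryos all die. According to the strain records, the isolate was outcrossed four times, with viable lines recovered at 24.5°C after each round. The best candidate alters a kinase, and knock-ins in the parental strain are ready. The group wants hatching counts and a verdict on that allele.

What catches my eye is that every outcross ended with selection for survival. That would retain any helper variants the isolate needs along with the kinase allele. My knock-ins lack them, so they might barely hatch at 24.5°C even if the allele really improves polarity.

I'll therefore start with the parent alone, going down through 24, 23.5 and further if necessary until I see some larvae. That is where a small push should count. Half a degree might be enough, but I can't assume an offset for this mutant.

Then I'll lock in the steps from there to 24.5°C and run parent, isolate and independent knock-ins together, with matched shifts and a probe beside the plates. I'll score hatched over laid per mother and compare within each step. Rescue only at the cooler end would mean partial suppression.

I also need the allele reverted in the isolate, to test necessity, and placed in wild type, to check its cost. My verdict is negative only if reversion makes no difference and the knock-ins fail near the parental threshold too.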